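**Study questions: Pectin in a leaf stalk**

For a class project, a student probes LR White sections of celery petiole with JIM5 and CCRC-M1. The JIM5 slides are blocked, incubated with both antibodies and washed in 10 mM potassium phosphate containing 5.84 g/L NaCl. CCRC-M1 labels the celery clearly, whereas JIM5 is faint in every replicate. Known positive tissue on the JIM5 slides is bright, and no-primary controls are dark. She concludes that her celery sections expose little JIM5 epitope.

The detail an experienced microscopist would pick out is the 5.84 g/L of NaCl used for the JIM5 slides.

**Question 1. Is there reason to blame the buffer for the weak signal?**

No. Dividing 5.84 g/L by 58.44 g/mol gives 0.100 mol/L, or 100 mM. Salt becomes a suspect when rat JIM or LM antibodies are processed at the 500 mM commonly used for mouse CCRC antibodies, which can leave their labeling weak or variable. That warning rests on one laboratory's experience, and it is checked by labeling adjacent sections at both concentrations. Her JIM5 slides never met the stronger buffer, so she has no reason to run that check or change the recipe.

**Question 2. How should she confirm her reading from the slides she has?**

She should follow the ordinary routine. First, she confirms that the celery and controls were photographed at the same settings. Second, she checks that the positive tissue shows its expected pattern, which establishes that JIM5 and the anti-rat secondary both worked. CCRC-M1 cannot establish this, because it uses a different secondary. Third, she checks under bright field that the celery sections are intact and flat. Fourth, she measures equivalent wall regions and subtracts the matching no-primary values. Finally, she averages within each petiole and reports the spread among petioles, together with her buffer and antibody dilutions. Nothing described calls for new reagents.

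**Question 3. Does her conclusion stand, and how far does it reach?**

It stands as written. A consistently faint specimen beside a bright positive control has few accessible epitopes. It need not be poor in pectin, however. JIM5 prefers homogalacturonan with relatively little methyl esterification, so heavily esterified or masked pectin could be abundant and still label weakly. She can report low accessible JIM5 epitope and leave total pectin content open.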